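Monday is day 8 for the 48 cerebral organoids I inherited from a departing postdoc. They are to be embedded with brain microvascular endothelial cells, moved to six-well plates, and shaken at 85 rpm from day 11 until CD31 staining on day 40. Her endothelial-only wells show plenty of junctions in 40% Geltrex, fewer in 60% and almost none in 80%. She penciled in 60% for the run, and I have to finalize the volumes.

I am changing her 60% to 80%. Her choice could give more branching, but those droplets tear easily, and mine must get off the Parafilm and through four weeks of shaking.

The nearly unconnected cells in her 80% wells had no organoid to move onto. In my cultures, the gel will gradually disappear while the tissue expands, bringing the cells to a surface where they can form networks and grow inward. Denser gel delays that delivery, so a bare surface early on should not alarm me.

I will put 24 organoids in 80%. Before allowing for pipetting losses, that takes 480 µL of Geltrex and 120 µL of cells at 10 million per mL, mixed on ice and dispensed as 25 µL droplets.

The threshold is not well established across lots, so twelve will get 70% and twelve 90%, still with 50,000 cells each. I will log breakage and droplet area at each feed, then score coverage, junctions, free ends and ingrowth. I will switch to 70% only if it holds together and 80% gives inadequate networks.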